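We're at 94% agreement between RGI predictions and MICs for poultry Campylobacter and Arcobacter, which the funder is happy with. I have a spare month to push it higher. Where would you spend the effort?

I'd spend it on the discordant 6%. Split them by genus and drug, and separate resistant isolates predicted susceptible from the reverse. My bet is that Arcobacter contributes disproportionately, because CARD covers it thinly and borrowed Campylobacter cutoffs can misclassify it.

In the first week, check those cutoffs, species identity and assembly quality. Then repeat the discordant MICs by broth microdilution with C. jejuni ATCC 33560 as the control. Include some concordant isolates, since retesting only disagreements biases the figure upwards. Results within one dilution of the cutoff may just be assay variation.

Give the next fortnight to the mismatches that survive. Check GyrA Thr86 (Thr85 in Arcobacter), and map reads to 23S positions 2074 and 2075 in Campylobacter, because assemblies collapse the three copies. Look for split or mosaic tet(O), and for frameshifted genes in susceptible isolates. AMRFinderPlus with its Campylobacter option is a quick second opinion. For unexplained resistance, inspect cmeABC, including the RE-cmeABC variant. If that finds nothing, rerun RGI with --include_loose and look for full-length, high-identity hits, since a real gene can fall just below its bitscore cutoff and be hidden by default.

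Use the last week to test any new rules on isolates you didn't tune them on, and report sensitivity and specificity per drug and genus. If the errors turn out to be scattered and borderline, 94% may be near your ceiling, and I'd spend the time writing up.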